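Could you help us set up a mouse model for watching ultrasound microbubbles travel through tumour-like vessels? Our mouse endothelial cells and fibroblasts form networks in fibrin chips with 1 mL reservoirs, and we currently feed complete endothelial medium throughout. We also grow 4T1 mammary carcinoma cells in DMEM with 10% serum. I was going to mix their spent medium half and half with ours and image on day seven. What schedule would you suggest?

Lower the spent medium to about one-third. At half or more, vessels tend to keep budding and dilating, and perfusion becomes unreliable. Stronger mixtures can even detach the culture from the chamber walls. Tumour-associated markers still rise at those doses, so make your choice from flow in the chips.

1. Grow about one million 4T1 cells in 20 mL of medium for five days, then spin out the debris. Incubate cell-free medium alongside to control for the DMEM and serum.
2. Give newly seeded chips complete endothelial medium for 24 hours. Then remove supplemental VEGF and FGF, from controls too. This is the regimen under which one-third has succeeded.
3. At 48 hours, start feeding 1 mL of spent medium per 2 mL of fresh medium. Make the fresh portion with the remaining supplements at 1.5 times their usual concentration.
4. Every day, restore a height difference of about 10 mm between reservoirs and switch its direction, aiming for interstitial flow of a few micrometres per second. Change the medium every 48 hours.
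5. At around 168 hours, verify that 70 kDa dextran crosses each network before introducing microbubbles.
6. Compare shapes with unconditioned controls. Look for twisting, bulging vessels about 50% wider, with slightly greater area. Length and junction density may stay the same.

Some break-up around day five is normal. Cut the dose if the gel comes loose or dextran cannot get through.

Run this as a pilot first, because the limit is a qualitative one from a single colorectal line and may differ for your cells. Include one-third, a lower fraction such as one-fifth, and your controls. Repeat each with VEGF and FGF maintained, particularly if withdrawal leaves controls poorly perfused, since unconditioned networks can do well in complete medium. Take forward a combination that changes vessel shape and still perfuses consistently on day seven.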